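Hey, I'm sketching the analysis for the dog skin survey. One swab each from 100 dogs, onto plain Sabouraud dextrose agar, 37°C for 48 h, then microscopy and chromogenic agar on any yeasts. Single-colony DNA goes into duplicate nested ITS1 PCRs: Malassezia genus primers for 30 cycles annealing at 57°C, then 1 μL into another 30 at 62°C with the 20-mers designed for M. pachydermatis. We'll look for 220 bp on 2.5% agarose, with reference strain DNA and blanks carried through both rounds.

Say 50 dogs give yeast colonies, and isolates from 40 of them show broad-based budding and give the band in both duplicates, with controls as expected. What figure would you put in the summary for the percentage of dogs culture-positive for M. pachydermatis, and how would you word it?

Let's imagine we report 40 dogs and turn out to be wrong despite good controls. The reference DNA shows that the PCR works, and the blanks argue against carryover, but neither shows that the inner primers reject other Malassezia species. With colony DNA and 60 cycles in total, even an imperfectly matched relative could give a band, and it would show broad-based budding too.

Now we step back to the plate and ask how that relative got there. Plain Sabouraud agar has no lipid supplement. M. pachydermatis can manage on it, whereas the other Malassezia species generally need added lipid. Sebum from a swab might support a trace of growth, but to shift our figure much, several dogs would have to yield pickable colonies of another species within 48 hours, and those would also have to cross-amplify. That is unlikely, especially as M. pachydermatis is the dominant Malassezia cultured from dogs. Growth, morphology and PCR all support the same identification.

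Could we be wrong in the other direction? One swab samples one patch of skin, and a 48-hour reading can miss slow growers, while the occasional strongly lipid-dependent strain won't grow at all. That could matter for a claim about total carriage, but we are reporting culture positivity under stated conditions. Our denominator is all 100 sampled dogs, since 40 out of 50 describes only the share of yeast-positive dogs with this species.

So we put 40%, and word it like this: "M. pachydermatis was cultured from 40 of 100 dogs (40%; 95% confidence interval approximately 31–50%), using one skin swab per dog on Sabouraud dextrose agar at 37°C for 48 hours, with identification by morphology and nested ITS1 PCR. Ten further dogs yielded yeasts not confirmed as M. pachydermatis."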